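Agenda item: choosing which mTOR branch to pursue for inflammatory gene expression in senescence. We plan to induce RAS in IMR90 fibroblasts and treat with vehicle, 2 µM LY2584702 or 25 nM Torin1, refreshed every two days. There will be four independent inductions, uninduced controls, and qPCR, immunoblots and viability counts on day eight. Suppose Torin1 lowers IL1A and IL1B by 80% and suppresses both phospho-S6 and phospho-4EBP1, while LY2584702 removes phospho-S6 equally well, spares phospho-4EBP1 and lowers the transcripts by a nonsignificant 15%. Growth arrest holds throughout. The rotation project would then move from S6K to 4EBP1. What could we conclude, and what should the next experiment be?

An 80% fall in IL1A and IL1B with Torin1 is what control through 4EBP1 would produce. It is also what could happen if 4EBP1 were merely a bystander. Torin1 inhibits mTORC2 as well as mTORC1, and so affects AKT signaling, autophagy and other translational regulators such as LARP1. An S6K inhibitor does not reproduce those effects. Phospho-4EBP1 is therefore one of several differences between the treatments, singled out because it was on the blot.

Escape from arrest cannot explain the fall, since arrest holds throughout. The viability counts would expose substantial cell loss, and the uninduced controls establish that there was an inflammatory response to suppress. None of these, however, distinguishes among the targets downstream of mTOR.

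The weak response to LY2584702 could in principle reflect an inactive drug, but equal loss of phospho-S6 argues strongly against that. Does an active drug test everything that S6K does, though? The blot reports one substrate. Others might stay phosphorylated with a little residual activity, and the inhibited protein is still there to bind its partners. Argument cannot tell us whether either possibility matters for these transcripts.

As an empirical matter, depleting S6K1 or S6K2 can lower inflammatory transcripts in RAS-senescent fibroblasts even though LY2584702 suppresses phospho-S6 with little effect on them. The evidence is narrow and the reason is unresolved, but discarding a relevant branch is a real risk.

We could conclude only that the transcripts are sensitive to Torin1 and respond weakly, if at all, to this inhibitor. That neither excludes S6K nor implicates 4EBP1. Before moving the rotation, knock down S6K1 and S6K2 together beside a nontargeting control in four independent inductions, and measure IL1A and IL1B on day eight. Use two independent siRNA sets, and confirm depletion by blotting for the kinases themselves. If the transcripts fall, stay with S6K. If they remain high despite good depletion, move on to testing 4EBP1.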